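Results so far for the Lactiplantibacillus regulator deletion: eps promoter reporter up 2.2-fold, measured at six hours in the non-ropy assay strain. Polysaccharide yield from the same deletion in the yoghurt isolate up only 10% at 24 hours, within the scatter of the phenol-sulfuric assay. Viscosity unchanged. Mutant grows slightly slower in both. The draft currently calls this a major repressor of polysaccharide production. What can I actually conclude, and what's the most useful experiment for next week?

You can conclude that the deletion raises eps reporter activity in the non-ropy strain at six hours. "Major repressor of polysaccharide production" isn't supported, as yield and viscosity haven't detectably changed. Strain, timing and readout all differ between your experiments. If the non-ropy strain has a polysaccharide synthesis defect, that might itself inflate the regulator's effect, even though the control shares it.

Next week, measure everything in the yoghurt isolate:

1. Grow parent and deletion in triplicate, sampling at matched exponential OD and at 24 hours, since the mutant is slower.
2. Measure eps RNA and polysaccharide per biomass from the same cultures. Include cell-bound material, dialyse, and subtract a medium blank, because MRS interferes badly with phenol-sulfuric assays.

Unchanged RNA points to a background or reporter effect, which RNA from the non-ropy pair would distinguish. An early rise alone suggests transient regulation, and sustained RNA without extra polymer suggests a downstream limit. If both rise, complement before claiming repression, and quote the isolate's fold change.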